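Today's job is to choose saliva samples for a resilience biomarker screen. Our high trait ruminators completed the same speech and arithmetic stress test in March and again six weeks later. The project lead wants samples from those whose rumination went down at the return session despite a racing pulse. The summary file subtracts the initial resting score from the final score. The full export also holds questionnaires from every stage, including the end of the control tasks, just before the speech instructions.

Before labeling anyone resilient, I need to know when their score dropped. On a repeat test, hardly anyone may reliably exceed the initial resting score, and about a third of high ruminators may land reliably beneath it, racing pulse or not. Someone could decline during the control tasks, rise under stress and still make this selection.

I'll pull the rating taken just before the instructions and compare final scores with both starting points, separately for each session. The timing of return-session decreases isn't well established, so the tubes stay frozen until I've checked ours.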